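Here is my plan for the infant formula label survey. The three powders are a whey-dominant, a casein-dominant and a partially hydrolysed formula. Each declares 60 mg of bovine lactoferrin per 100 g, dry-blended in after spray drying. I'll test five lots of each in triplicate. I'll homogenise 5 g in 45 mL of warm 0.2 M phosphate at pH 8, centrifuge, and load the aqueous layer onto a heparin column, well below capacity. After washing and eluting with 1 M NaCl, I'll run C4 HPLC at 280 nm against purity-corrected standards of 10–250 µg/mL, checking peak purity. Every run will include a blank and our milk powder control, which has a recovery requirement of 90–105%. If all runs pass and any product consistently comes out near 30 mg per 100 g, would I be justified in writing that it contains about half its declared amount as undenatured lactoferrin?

At 30 mg per 100 g, your 5 g portion holds 1.5 mg of lactoferrin, or about 30 µg/mL before any concentration on the column, so sensitivity is adequate. Purity-corrected standards remove the obvious calibration bias, and a coeluting protein would raise the result rather than halve it. Dry blending means the lactoferrin escaped both the hydrolysis step and the dryer. Any that denatured before blending or during storage would bind heparin poorly, but your word "undenatured" allows for that.

Could half be lost between the powder and the eluate? Lactoferrin is positively charged at pH 8 and associates with caseins and acidic whey proteins, so some could leave with the pellet or fat layer. Your strong phosphate buffer should weaken those associations considerably. Peptides in the hydrolysate might compete for heparin, though loading well below capacity makes that less likely. The chemistry is reassuring, but spare capacity cannot rescue protein that never reaches the column, and nothing in the plan measures recovery from these particular powders.

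The milk powder control shows that the method works in milk powder. Your formulas differ from it, and from each other, in protein, fat and minerals. If one truly contained 60 mg but allowed only 50% recovery, you would see 30 mg with a clean blank, a pure peak and a passing control. All five lots would agree in triplicate because they share a recipe. I think so large a loss is unlikely, but so is a manufacturer falling short by half in five lots, and your data could not separate the two.

So I would make that claim only after one addition. Spike a portion of each formula with 3 mg of native lactoferrin per 5 g before adding buffer, and run it beside the unspiked powder. If you recover about 90–105% of the addition while the product still reads near 30, you can write your sentence with good confidence. If only half comes back, the shortfall points to your method.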